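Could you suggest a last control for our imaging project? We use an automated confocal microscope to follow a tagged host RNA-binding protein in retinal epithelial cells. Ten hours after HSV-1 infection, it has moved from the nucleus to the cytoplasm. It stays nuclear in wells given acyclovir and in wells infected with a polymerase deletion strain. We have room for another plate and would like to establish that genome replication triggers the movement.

Most people would reach for a second inhibitor, such as foscarnet. That would repeat the ambiguity you already have, because every polymerase block leaves fewer templates and much less viral RNA. A protein responding to heavy viral expression could stay nuclear under all of them.

Spend the plate on an existing ICP4-deficient strain, which transcribes its immediate-early genes abundantly without replicating. Image it beside mock, wild type, and both current blocks.

Harvest matched cultures for genome qPCR and sequencing. Spike equal masses of total RNA before removing rRNA, having checked that rRNA is stable. Compare viral reads per million spike-in reads, because unequal host shutoff distorts each virus's share of the library.

Should the protein move while genomes stay unamplified, confirm it by fractionation. That one strain would show that movement can occur without replication, although it would not prove that RNA amount is the trigger. Should the protein stay put, you may have true dependence, but the case remains ambiguous if all your nonreplicating infections contain less viral RNA than those that cause movement.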